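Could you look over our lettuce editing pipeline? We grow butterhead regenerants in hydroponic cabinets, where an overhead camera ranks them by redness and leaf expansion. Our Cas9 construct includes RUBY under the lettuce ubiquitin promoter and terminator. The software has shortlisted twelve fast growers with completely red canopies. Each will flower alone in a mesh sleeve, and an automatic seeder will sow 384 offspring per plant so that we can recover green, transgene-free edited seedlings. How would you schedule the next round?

Put pollen donors on the schedule first. Your camera is selecting the plants least likely to self well. Fully red lettuce with this cassette seems to be largely male sterile, and neither rapid growth nor yellow pollen rules that out. Alone in a sleeve, each may yield 0–50 seeds.

Sow wild type of the same cultivar now, then repeat at intervals so that pollen is always available. Beginning with the first bloom, open the sleeves and wipe it onto the red plants' stigmas. Mark those heads and pick them roughly a fortnight later. Leave some heads to self. Crossed offspring receive an unedited allele, so allow another generation to fix the edit, and confirm by PCR that green seedlings lack the construct.

Keep the patchy plants that the software rejected, as they generally produce seed. Program the seeder for tens per line, adjusting once you have counted filled seed, since the evidence is thin and your cabinets may differ.

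For future constructs, drive RUBY with the weaker Arabidopsis ubiquitin 10 promoter and pea RBCS terminator, and set the camera to detect pink.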